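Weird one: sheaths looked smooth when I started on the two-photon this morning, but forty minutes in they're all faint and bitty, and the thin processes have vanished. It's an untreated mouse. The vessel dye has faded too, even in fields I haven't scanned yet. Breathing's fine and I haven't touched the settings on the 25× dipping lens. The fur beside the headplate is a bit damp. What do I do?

Your immersion water is most likely leaking away, given the damp fur and fading in unscanned fields.

1. Stop scanning and leave the laser power alone. Check for a shrunken meniscus or bubble under the lens.

2. Raise the objective, dry the well and find the leak, usually between cement and headplate. Seal it with Kwik-Cast or petroleum jelly.

3. Dry the fur and keep the mouse warm.

4. Refill with warm water, lower the lens without trapping bubbles and revisit your first field. The thin processes should return immediately. If it still leaks, use clear, bubble-free ultrasound gel.

If it stays dim, clean the lens and inspect the window, ending the session if the coverslip is loose. Retake the affected stacks, since dim sheaths can be scored as fragmented.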